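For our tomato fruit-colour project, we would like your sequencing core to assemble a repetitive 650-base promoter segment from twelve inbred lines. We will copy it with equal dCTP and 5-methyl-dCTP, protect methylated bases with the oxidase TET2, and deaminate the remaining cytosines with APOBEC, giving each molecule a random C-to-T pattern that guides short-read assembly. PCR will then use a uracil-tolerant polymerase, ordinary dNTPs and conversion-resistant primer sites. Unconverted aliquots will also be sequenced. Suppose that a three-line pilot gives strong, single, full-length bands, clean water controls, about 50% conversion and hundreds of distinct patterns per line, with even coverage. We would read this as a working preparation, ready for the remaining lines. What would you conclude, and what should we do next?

The proposed reading depends on the 50% conversion being spread within individual molecules, so that neighbouring repeat copies become distinguishable. The same average could arise if half the strands were fully converted and the rest untouched, for example because they reannealed before APOBEC, which needs single-stranded DNA, could act. That would give two dominant sequences per strand, with minor variants from errors. Hundreds of distinct patterns with even coverage fit this poorly, and they also argue against a few founder molecules taking over the PCR.

The protection chemistry could be incomplete, since TET2 is known to prefer some sequence contexts. However, assembly needs only a varied pattern that is inherited during amplification. An occasional deaminated methylcytosine is simply another mark, and wholesale failure of protection should push conversion well above half. Native tomato methylation is no serious concern either, because the copies receive their methyl groups from the nucleotide mixture.

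The repeats could slip or recombine during the initial copying, before any marks exist, so that a faulty template would later assemble convincingly. Gain or loss of substantial repeat units should produce ladders, smears or shortened products, whereas the pilot gives single, full-length bands. Small slips could escape a gel, but sporadic errors should be outvoted by independently marked molecules. Chimeras formed after conversion should likewise be minority joins between otherwise consistent patterns. Nothing observed suggests a systematic rearrangement.

Finally, a real C-to-T difference between lines might be mistaken for conversion. A true T will read as T in essentially every molecule of the informative strand, while a true C will survive in about half. Hundreds of patterns separate those cases easily, and the unconverted aliquots already provide an independent comparison. Clean water controls make reagent contamination unlikely.

None of these alternatives explains the pilot as well as a successful preparation does. Finished assemblies remain to be produced, but confidence in the preparation is high. The core should process the remaining nine lines with the same protocol and assemble all twelve as planned.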